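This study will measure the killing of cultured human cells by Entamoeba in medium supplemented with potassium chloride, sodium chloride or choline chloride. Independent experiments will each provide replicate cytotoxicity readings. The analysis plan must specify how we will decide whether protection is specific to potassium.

Each salt will first be compared with no addition at 12.5 and 50 mM. Similarity at 50 mM will not count against selectivity, because the controls can protect strongly and NaCl can approach KCl despite lower potency.

If either control protects, we will titrate every salt, including potassium sulfate at equivalent potassium concentrations. We will normalize to killing without additions, inspect the fitted curves, and estimate half-inhibitory concentrations with confidence intervals. We will then declare selectivity only if both potassium salts have comparable values and the control curves are clearly shifted toward higher doses.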